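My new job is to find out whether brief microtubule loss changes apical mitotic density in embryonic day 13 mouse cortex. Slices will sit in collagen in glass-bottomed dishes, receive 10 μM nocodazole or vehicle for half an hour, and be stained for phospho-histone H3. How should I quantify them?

Density has two ingredients, and the drug reaches both. When a baseline shifts, its movement gets credited to whatever is measured against it. I remember ultraviolet-treated mouse ears: the shaded face loses deep pigment, for unknown reasons, so using it as the control exaggerates the exposed face's gain.

My baseline is apical length. Nocodazole can flatten the wall and extend that surface by 20–30%, lowering density about 20%. I might blame stalled nuclei for simple spreading.

Reports are mixed, so I need my own measurement. I'll photograph each slice before and after dosing and trace the apical curve between the same landmarks. The treated after/before ratio, divided by the vehicle ratio, gives s. I'll report raw density and s, but interpret only corrected density: s × 100 × count / length in μm.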